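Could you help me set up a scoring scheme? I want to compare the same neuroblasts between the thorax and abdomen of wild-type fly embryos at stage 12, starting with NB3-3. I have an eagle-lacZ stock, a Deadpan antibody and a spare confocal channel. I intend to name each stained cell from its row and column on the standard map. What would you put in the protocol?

Use the spare channel for Msh, because row and column will give you the wrong thoracic cell. Each thoracic hemisegment has five Eagle-positive neuroblasts to the abdomen's four, and the additional, Msh-positive one takes the spot that NB3-3 holds in the abdomen. Eagle alone cannot tell the two apart.

Pick out neuroblasts with Deadpan, disregard the two rear Eagle-positive cells, NB6-4 and NB7-3, and find the remaining one that lacks Msh. In the thorax it lies just lateral to the additional cell. Score that one as NB3-3 in both regions.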